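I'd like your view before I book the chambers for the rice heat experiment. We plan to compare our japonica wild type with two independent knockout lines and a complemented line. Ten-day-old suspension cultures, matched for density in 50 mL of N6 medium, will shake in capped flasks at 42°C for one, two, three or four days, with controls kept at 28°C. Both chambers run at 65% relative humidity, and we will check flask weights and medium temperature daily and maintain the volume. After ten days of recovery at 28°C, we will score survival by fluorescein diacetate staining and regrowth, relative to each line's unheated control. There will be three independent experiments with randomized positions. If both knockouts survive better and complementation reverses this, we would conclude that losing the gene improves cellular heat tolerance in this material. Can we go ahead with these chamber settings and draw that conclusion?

The setting I looked at hardest was the 65% relative humidity, because the same percentage means much drier air, in terms of evaporative demand, at 42°C than at 28°C. With seedlings, that would mix heat with water stress, and a knockout could survive better just by changing transpiration and leaf cooling. Your cells are submerged in capped flasks, though, and have no stomata or leaves. Humidity could reach them mainly by evaporating the medium, which would concentrate or cool it. You are already weighing the flasks, maintaining the volume and measuring the medium temperature, so I see no reason to change that setting.

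I also considered whether the lines might experience different treatments in the same chamber. Equal volumes should warm at the same rate, and the warming period is short beside exposures of one to four days. Warm medium holds less oxygen, but that is part of heating a liquid culture, and matched density and shaking should keep the supply comparable. Matching age and density also limits differences in nutrient depletion, while randomized positions across three experiments make a persistent cool spot an unlikely explanation.

The readout seems sound as well. Fluorescein diacetate alone can flatter cells that retain esterase activity but will never divide again. Waiting ten days allows delayed death to show, and regrowth tests whether the survivors are functional. A line that simply grows faster could look more tolerant, but comparison with its own unheated control largely accounts for that, and four exposure times should let you see whether the decline with heat has really shifted.

Finally, suspension lines can pick up changes during transformation and culture that have nothing to do with the targeted gene. It would be quite unlikely for two independent knockouts to acquire the same advantage by accident and for complementation then to remove it.

So yes, book the chambers and run it as planned. If both knockouts survive better and complementation reverses the effect, I would be confident in concluding that losing the gene improves cellular heat tolerance in this material.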